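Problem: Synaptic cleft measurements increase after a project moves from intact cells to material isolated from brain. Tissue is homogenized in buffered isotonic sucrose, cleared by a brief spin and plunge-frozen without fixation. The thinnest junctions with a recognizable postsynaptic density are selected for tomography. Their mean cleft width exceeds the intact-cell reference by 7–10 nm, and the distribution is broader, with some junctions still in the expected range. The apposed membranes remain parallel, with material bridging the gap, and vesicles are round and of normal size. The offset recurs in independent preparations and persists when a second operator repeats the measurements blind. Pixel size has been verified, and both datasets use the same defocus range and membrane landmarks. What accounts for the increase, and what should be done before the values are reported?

The likeliest cause is an isolation artifact affecting one class of junction. Homogenization yields both synaptoneurosomes, with a sealed postsynaptic compartment, and synaptosomes, with only an open membrane patch. Sealed junctions tend to keep their spacing, while open ones can be roughly 30% wider. A mixture would broaden the distribution, and choosing the thinnest junctions favors open ones. Parallel membranes, bridging material and a clear postsynaptic density don't exclude this, since adhesion complexes may extend or partly detach. Normal vesicles argue against osmotic damage, and the controls make measurement error unlikely.

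Two other factors could contribute. Sucrose medium is low in salt and usually lacks calcium, which cadherins and neurexin complexes need. Thin ice may also flatten synapses.

Before reporting, I would do the following:

- Trace each postsynaptic membrane through the volume and classify it as sealed, open or uncertain. Compare classes within each preparation, since widening may depend on the protocol. If only sealed junctions match the intact reference, use those for native spacing.
- Plot width against ice thickness and junction size, then sample thicker junctions, which should include more sealed ones.
- If both classes are wide, split tissue between gentle and standard homogenization. Widening that tracks shear supports mechanical damage and calls for the gentler protocol.
- Resuspend part of each in physiological saline with about 1.2 mM calcium. Narrowing implicates the medium.
- Obtain an intact reference matched for species, age and region, ideally high-pressure frozen and FIB milled, because cultured and brain synapses may really differ.

Use at least three preparations, treat them as the replicates, and show counts and full distributions for each class without discarding wide clefts or subtracting the offset. If the controls aren't feasible, report the values as widths in isolated synapses, stating the selection rule and discrepancy, and don't present them as native dimensions.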